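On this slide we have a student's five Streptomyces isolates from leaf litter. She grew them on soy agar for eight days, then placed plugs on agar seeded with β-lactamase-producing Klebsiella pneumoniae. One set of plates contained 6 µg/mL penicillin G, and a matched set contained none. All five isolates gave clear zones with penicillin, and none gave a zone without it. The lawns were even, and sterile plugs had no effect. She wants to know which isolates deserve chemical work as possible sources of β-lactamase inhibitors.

Most of you would call all five candidates and start extracting, and you would be right.

Let us recall when these plates can mislead. At 6 µg/mL, a weak producer may give no zone, probably because partly inhibited enzyme can still dispose of that small amount of penicillin. A big zone around a strong control tells you nothing about such misses. That is why we compare 0, 6 and 60 µg/mL before calling any isolate negative.

Now count her negatives. She has none. Every isolate already gave a zone at the low dose, so there is no overlooked producer for the higher dose to recover. Her penicillin-free plates also argue against an ordinary antibiotic, which would have cleared the lawn by itself. She can proceed without pouring another set.

First, she records all five as candidates, along with their zone diameters, the medium, the culture age and the penicillin doses.

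Second, she extracts agar cultures grown for the same eight days. She stays with those conditions because activity can fade in older cultures and may never appear in broth. She uses methanol, since ethyl acetate can leave polar inhibitors behind.

Third, she mixes each extract with a cell-free extract of the Klebsiella, adds nitrocefin and follows the change from yellow to red. Alongside it she runs a reaction containing the same amount of solvent alone. If her sample slows or blocks hydrolysis relative to that control, she has confirmed enzyme inhibition.

Fourth, she derivatizes aqueous extracts with imidazole and looks for clavulanic acid by HPLC. This is a separate question, because strains that make no clavulanic acid can still give zones, even at 6 µg/mL.

So all five go forward, on the strength of the plates she already has.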